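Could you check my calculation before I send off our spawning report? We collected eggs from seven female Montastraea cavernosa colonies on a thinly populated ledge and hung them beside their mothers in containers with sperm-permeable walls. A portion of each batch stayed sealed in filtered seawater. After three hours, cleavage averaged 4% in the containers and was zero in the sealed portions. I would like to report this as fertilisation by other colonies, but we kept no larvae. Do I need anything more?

Your donors are females of a species with separate sexes, so their eggs came without any sperm from the parent. You can report the 4% as fertilisation by other colonies.

A figure that low needs more care in hermaphroditic corals that can self. Their bundles carry the parent's sperm into the container, and selfing can account for every embryo even when sealed controls are blank, possibly because it starts hours late. Only larval genotypes establish the sperm source there. Your eggs had no such exposure, so you need neither larvae nor a later count for delayed selfing.

For each female, divide cleaving eggs by total eggs scored and subtract her sealed value, which here is zero. Those blanks give no sign of stray sperm during collection or of cleavage without sperm. Report the seven values, their mean and a confidence interval, treating females as the replicates. Include exposure time and, if you recorded it, distance to the nearest spawning male. Then send the report.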